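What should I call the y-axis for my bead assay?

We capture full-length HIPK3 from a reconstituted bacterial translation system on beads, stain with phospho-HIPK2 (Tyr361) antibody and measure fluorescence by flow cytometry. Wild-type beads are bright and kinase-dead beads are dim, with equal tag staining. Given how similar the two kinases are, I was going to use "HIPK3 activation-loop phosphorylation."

Each bead's brightness sums antibody binding across all the tyrosines your kinase has phosphorylated. Disabling catalysis erases them together, so dim control beads support tyrosine autophosphorylation without locating it. Homology doesn't exclude other sites: this antibody also binds bacterially made DYRK1A lacking its activation-loop tyrosine.

Label the axis "anti-phospho-HIPK2 signal / tag signal." Then translate a loop tyrosine-to-phenylalanine mutant beside your two constructs. Name the site only if those beads turn dim yet still stain with a general phosphotyrosine antibody. Otherwise, locate the phosphate by tandem mass spectrometry.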